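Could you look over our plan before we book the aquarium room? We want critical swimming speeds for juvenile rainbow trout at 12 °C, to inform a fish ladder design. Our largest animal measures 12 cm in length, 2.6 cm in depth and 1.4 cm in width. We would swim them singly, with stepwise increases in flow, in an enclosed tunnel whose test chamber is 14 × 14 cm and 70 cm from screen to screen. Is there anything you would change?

Go ahead with the tunnel you have and your ordinary stepped protocol.

Chamber size becomes a problem when a fish takes up something like a tenth of the cross-section. Water then speeds up around its body, its stroke changes, and the result can fall by a fifth or more even though the tail has clearance. Chambers shorter than about four body lengths can also depress performance. Those guides come from young carp, so they are approximate for trout.

Your dimensions avoid both conditions. The largest trout presents π × 2.6 × 1.4 / 4 = 2.9 cm² in a 196 cm² chamber. That is about 1.5%, below the 2% target for passage design, and the chamber is nearly six body lengths long. The standard solid-blocking correction would change your speeds by less than 1%.

Calibrate the flow over the full range, hold the water at 12 °C, and give every fish the same settling period, increments and definition of exhaustion. Then calculate critical speed as usual and report it with body size and chamber dimensions.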